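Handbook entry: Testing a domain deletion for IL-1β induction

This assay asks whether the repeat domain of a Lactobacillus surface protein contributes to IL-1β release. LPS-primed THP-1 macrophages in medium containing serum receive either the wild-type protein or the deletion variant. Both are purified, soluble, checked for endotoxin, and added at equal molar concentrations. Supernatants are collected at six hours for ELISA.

When macrophages receive whole bacteria, equal input can produce unequal intracellular doses, because a deletion may alter phagocytosis, especially after opsonization. Such comparisons need uptake measurements. Here the stimuli are purified proteins, so there is no bacterial load to differ, and the usual direct comparison is right.

1. Prepare the same molar dilution series for both proteins. The variant is lighter, so equal masses would supply more molecules of it.
2. Seed and prime all wells together, since cell number and priming affect how much IL-1β can be released.
3. Include buffer alone and a known inducer to establish the background and show that the cells respond.
4. Collect all supernatants at six hours and dilute them into the ELISA's standard range, so that saturation cannot hide a difference.
5. Repeat with independent cultures and protein preparations, because either can vary between batches.
6. Compare the dose-response curves directly. Consistently lower release with the variant supports a contribution from the domain. Overlapping curves mean no detectable contribution under these conditions.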